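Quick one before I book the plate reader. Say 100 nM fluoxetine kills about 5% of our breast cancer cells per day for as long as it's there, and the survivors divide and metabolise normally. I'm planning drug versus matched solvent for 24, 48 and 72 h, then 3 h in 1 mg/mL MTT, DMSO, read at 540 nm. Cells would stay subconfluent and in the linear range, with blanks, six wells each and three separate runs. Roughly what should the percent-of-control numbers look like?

Start with the cells. If 5% die each day and the survivors divide normally, treated wells hold 0.95 times as many live cells as controls after one day, and that factor compounds daily. The growth rate cancels in the ratio, provided the controls stay subconfluent as you plan.

Next, live cells turn MTT into formazan. Dying cells could still reduce some, making the loss look smaller. However, only those caught in their last few hours would contribute, which is roughly a percentage point of signal. Hiding the effect would require them to stay active for days. Fluoxetine can also accumulate in acidic vesicles and disturb membrane traffic, which might alter formazan deposition, but that is mainly a concern at micromolar concentrations. At 100 nM, with normal metabolism, the yield per survivor should match the controls.

Then you remove the medium and dissolve the crystals. Detached dead cells leave with the medium, which does no harm. Some formazan could leave too, but that only biases the ratio if treated wells lose a larger share, and there is little reason to expect that with gentle aspiration. What remains dissolves in DMSO and absorbs at 540 nm, where fluoxetine does not.

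You should therefore see roughly 95% of control at 24 h, 90% at 48 h and 86% at 72 h, with raw absorbance rising in both groups. The first drop is comparable to ordinary MTT scatter and may be hard to resolve, while the 72 h difference should be the clearest.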